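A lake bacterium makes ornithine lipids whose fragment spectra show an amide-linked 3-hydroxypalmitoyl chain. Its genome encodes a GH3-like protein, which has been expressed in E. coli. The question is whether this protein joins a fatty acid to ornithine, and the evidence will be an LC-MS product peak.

A peak requires both an active enzyme and accessible substrates. Living E. coli controls the substrate supply and converts fed fatty acids to acyl-CoA, so a blank cannot establish inactivity. Therefore, begin with crude lysate and supply ornithine, ATP, Mg²⁺ and detergent-dispersed free fatty acid yourself.

Peak size also depends on how readily the enzyme uses that acid, which the finished lipid cannot reveal. Therefore, test palmitate separately from 3-hydroxypalmitate, which can respond far more weakly, although homologues may differ.

Condensation removes water, so seek N-palmitoyl ornithine at [M−H]⁻ 369.312, absent from empty-vector reactions.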